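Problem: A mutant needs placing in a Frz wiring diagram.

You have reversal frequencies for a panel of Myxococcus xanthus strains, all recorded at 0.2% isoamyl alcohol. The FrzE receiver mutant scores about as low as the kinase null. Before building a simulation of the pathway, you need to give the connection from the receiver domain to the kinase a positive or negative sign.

Delete the amplifier FrzZ in the receiver mutant and remeasure at the same dose before assigning any sign. Include the frzZ single mutant. Recovery to roughly its moderate rate points to excess signaling and a negative connection, whereas insufficient signaling predicts no recovery.

Your present numbers cannot settle this, because an unbraked, strongly stimulated pathway can give as few reversals as a dead one. Confirm by titrating down to zero, where an inhibitor mutant should exceed wild type. Let simulated frequency fall at high signal, but label that decline empirical, since its mechanism is unresolved.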